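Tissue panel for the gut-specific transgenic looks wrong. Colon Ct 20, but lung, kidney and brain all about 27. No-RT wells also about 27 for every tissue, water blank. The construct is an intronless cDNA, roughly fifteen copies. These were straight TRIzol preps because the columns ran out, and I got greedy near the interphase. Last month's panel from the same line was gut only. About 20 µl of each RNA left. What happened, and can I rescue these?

This is almost certainly genomic DNA from the interphase, and you can very likely rescue the RNA. An intronless transgene gives the same product from DNA as from cDNA, and fifteen copies make a little carryover easy to detect. Matching Cts with and without RT mean DNA accounts for the lung, kidney and brain signal, while the blank water argues against dirty reagents. Colon is seven cycles earlier than its control, so only about 1% of that signal is DNA. The line still looks gut specific.

Treat 10 µl of each RNA, including colon, and keep the rest at minus 80 °C. With TURBO DNA-free, use up to 10 µg RNA in 50 µl with 5 µl of 10x buffer and 1 µl enzyme. Incubate for 30 minutes at 37 °C, add another 1 µl and give it 30 minutes more. Add 10 µl inactivation reagent, mix for five minutes, spin and take the supernatant without touching the pellet, which inhibits downstream reactions. Ordinary RNase-free DNase I also works, but add EDTA before heat inactivation, because heating with magnesium fragments RNA.

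Requantify, since DNA inflated the original readings, then reverse transcribe equal amounts with a no-RT control for each tissue. Include last month's colon RNA if you have any. Colon should stay near 20 at comparable input, and the no-RT wells should be blank or beyond about 35. Check that your reference gene still amplifies well, so that negative tissues mean something. Any signal remaining five or more cycles ahead of its no-RT control is real low-level transcript.

If DNA persists, re-extract the reserved half with TRIzol, leave a generous layer above the interphase, precipitate with glycogen and then DNase treat it.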